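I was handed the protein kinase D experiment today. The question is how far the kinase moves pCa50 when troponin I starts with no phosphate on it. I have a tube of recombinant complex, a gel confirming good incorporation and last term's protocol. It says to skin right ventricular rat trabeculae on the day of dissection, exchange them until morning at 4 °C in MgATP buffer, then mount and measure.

I can't assume the protein stays as it was in the tube. With ATP available all night, leftover kinases probably phosphorylate it, so I could start almost halfway to bisphosphorylated and miss the response. Inhibitors wouldn't clean up the native remainder. I need lambda phosphatase as my final preparation step. After mounting, I'll remove ATP and EGTA, incubate for sixty minutes at room temperature with 3,000 units/mL and 1 mM MnCl₂, wash and record immediately. The explanation is only inferred, so I'll compare Phos-tag samples from before and after treatment.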